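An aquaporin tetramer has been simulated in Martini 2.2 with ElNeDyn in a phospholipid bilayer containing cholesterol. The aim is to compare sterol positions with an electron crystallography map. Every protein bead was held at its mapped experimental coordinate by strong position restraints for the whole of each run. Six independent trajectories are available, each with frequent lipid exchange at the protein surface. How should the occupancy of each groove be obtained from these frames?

Use the plain fraction of occupied frames, averaged over the six runs. The following argument shows why that is sufficient here.

1. Each frame is a sample of lipids arranged around the protein. Set b = 1 when cholesterol meets a fixed contact criterion for the groove, and b = 0 otherwise. Over N equilibrated frames, the occupancy is p = Σb/N.

2. The chance of contact depends on the shape of the groove. Suppose a bulky lining residue has its native orientation in a fraction f of frames and points into the membrane in the rest. Splitting the sum between those groups gives p = f·p_native + (1 − f)·p_flipped.

3. Subtracting p_native gives the departure from the native groove's occupancy, which is (1 − f)(p_flipped − p_native). It can have either sign, since a displaced side chain may obstruct cholesterol or offer it new contacts.

4. This term can matter when the elastic network alone holds the protein. The network joins backbone beads, so f can fall in every replica without disturbing backbone RMSD. In that setting, one checks side-chain orientations against the atomistic structure and restrains any artificially flipped residues throughout production.

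5. In these runs, every bead was held at its experimental position, including the side-chain beads. No residue could swing outward, so f = 1, the extra term vanishes, and p = p_native. There is no reason to sort frames by orientation or to simulate again.

6. The usual calculation therefore applies. Drop the initial period in which the lipids are still redistributing, use the same contact criterion everywhere, and calculate Σb/N for each groove. Average the four equivalent subunits within each run. Report the mean of the six run values, with standard error s/√6, where s is their standard deviation.

The result describes cholesterol binding to the fixed experimental conformation, which suits the intended comparison with the map.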